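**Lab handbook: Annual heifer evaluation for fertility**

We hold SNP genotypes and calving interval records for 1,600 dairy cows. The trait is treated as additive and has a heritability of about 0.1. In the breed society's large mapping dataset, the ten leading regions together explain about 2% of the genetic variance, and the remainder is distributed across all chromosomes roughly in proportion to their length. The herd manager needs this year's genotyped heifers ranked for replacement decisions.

The best predictor depends largely on how many loci share the genetic variance. With about 50 QTL, a few carry much of it, and a tuned random forest can beat GBLUP by concentrating on them, particularly with 1,000–2,000 records and low heritability. Our sample size and heritability fit that description, but our leading regions explain only about 2%. The trait is polygenic, so trees have no large loci to exploit. Use GBLUP as usual.

1. Record the variance explained by the leading regions in the evaluation log. This is the reason for the model choice, which additivity and noisy records alone would not justify.

2. Filter markers and animals on call rate, and check parentage. Genotype errors and swapped samples distort the relationships on which prediction depends.

3. Build the genomic relationship matrix for cows and heifers together as G = ZZ′/[2Σp(1−p)], where p is each marker's allele frequency and Z holds allele counts minus 2p. This gives markers equal prior variance, which suits many small effects.

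4. Fit y = Xb + u + e, with one record per cow and var(u) = Gσ²ᵤ. Include herd-year-season and parity as fixed effects so that management and age are not mistaken for merit. Estimate variances by REML, or use established breed values if the estimates are imprecise.

5. Validate by withholding the youngest recorded cows, since the task is to predict a later generation. Correlate their predictions with adjusted phenotypes and divide by the square root of heritability to approximate accuracy. Expect a noisy estimate from so few animals.

6. Regress those adjusted phenotypes on the predictions. A slope near one indicates that predictions are on the right scale.

7. Refit with all records and rank the heifers, remembering that shorter intervals are desirable. Supply reliabilities so that the manager does not overinterpret small differences.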